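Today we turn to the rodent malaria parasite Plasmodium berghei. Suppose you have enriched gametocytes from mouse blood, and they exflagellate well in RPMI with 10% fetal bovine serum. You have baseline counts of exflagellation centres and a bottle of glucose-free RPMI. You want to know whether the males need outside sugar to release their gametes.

Turn the serum down, but keep a trace. In P. falciparum, 10% serum supplies enough glucose to hide the requirement, while omitting serum makes exflagellation erratic even with ample sugar. About 0.1% human serum, in both washes and activation medium, allows full exflagellation with glucose and none without. It contributes roughly 5 µM, against a half-maximal requirement near 100 µM. Those figures rest on one falciparum strain, so for berghei, titrate your serum through 0.1% to zero in three independent preparations. Look for a level that works reliably with glucose while contributing almost none.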